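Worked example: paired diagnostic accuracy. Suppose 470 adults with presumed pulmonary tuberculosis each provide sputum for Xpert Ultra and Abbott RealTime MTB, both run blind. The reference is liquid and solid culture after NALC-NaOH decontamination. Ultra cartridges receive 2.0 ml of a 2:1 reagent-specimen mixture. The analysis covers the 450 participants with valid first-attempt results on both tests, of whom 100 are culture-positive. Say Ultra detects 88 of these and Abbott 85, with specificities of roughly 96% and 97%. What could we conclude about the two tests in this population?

Both assays amplify Mycobacterium tuberculosis complex DNA, whereas culture detects bacilli that survive decontamination and grow. Sensitivity is therefore calculated among the 100 culture-positive participants and specificity among the 350 culture-negative ones. Because everyone receives both tests, differences in patient mix cannot explain a gap between them.

Ultra's sensitivity is 88%, with a 95% confidence interval of roughly 80–93%, and Abbott's is 85%, roughly 77–91%. The specificities correspond to about 14 and 10 or 11 false positives, and each is uncertain by about two percentage points.

Could excluding invalid runs have flattered Ultra? That would require the failures to be concentrated among difficult cases, whereas they usually reflect cartridge faults, viscous sputum or inhibition. A specimen with few bacilli still amplifies the internal control and gives a valid result. Moreover, only 20 of 470 people were excluded, of whom four or five would be culture-positive at the same prevalence. Even if Ultra missed them all, its sensitivity would be about 84%, well within the interval. The same people were also removed from both tests' figures, so the exclusions do not change the interpretation.

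The paired comparison depends on participants whose results disagree. Even the most favourable split, with three cases detected only by Ultra and none only by Abbott, gives an exact McNemar p value of 0.25. The specificity gap of three or four people is similarly unconvincing. At this prevalence of 22%, both tests have positive predictive values of roughly 86–89% and negative predictive values of about 96–97%.

The two tests thus show similar, good accuracy in this population, detecting most culture-positive tuberculosis with few false positives. Neither is demonstrably better, although a study of this size cannot exclude a sensitivity difference of several points.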